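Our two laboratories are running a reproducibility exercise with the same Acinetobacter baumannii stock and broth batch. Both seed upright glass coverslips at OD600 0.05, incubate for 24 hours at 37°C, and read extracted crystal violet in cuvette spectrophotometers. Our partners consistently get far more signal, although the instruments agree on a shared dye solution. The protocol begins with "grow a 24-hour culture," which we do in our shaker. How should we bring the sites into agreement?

Ask whether your partners shake that first culture. In this species, a starter left still yields much heavier biofilm on glass a day later. Setting both inocula to 0.05 matches their turbidity while leaving their histories different. A site correction factor would conceal this and leave your signal just as weak.

Test the explanation by running both conditions at both sites. Each laboratory should grow at least three independent pairs of starters for 24 hours at 37°C, with one member shaken and the other undisturbed. Use identical vessels and volumes. Mix at harvest, dilute immediately to 0.05, and process the coverslips as before.

At each site, divide the blank-corrected static reading by the blank-corrected shaken reading. Expect a ratio above one, although there is no well-established value to aim for. If the laboratories agree within each condition, starter handling probably explains the gap. If they still differ, compare washing and staining next.

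For heavy biofilm at both sites, amend the shared protocol to specify no agitation, along with the starter's vessel, volume and age.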